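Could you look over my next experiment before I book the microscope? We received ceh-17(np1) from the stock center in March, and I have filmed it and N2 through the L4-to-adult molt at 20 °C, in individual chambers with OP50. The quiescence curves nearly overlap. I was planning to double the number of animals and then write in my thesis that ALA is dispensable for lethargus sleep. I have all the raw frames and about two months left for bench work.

Your mutant came straight from the stock center, and that ceh-17(np1) stock also carries fln-2(ot611). Either this nonsense allele or something else in its background covers up a loss of quiescence. Doubling the sample would leave that bias intact, so I would spend the two months as follows.

This week, sequence the ot611 site in the mutant, your N2 and your male stock. Start backcrossing to verified N2, following np1 by genotype. Because fln-2 is X-linked, sons of a wild-type mother have a clean X chromosome, which helps you lose the allele. Confirm both loci in the final homozygous line.

While the crosses grow, rescore your movies. Subtract successive frames at two-second spacing, and mark changes smaller than 1% of body size as quiescent. Treat quiescent stretches lasting more than six seconds as sleep and the rest as motion. Run paralyzed worms and awake larvae in your chambers to check the cutoff and whether confinement is inducing sleep.

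Pair every sleep bout with the motion bout preceding it and plot their durations. Fit a mixed model with genotype, motion duration and their interaction, grouping bouts by worm. N2 should sleep longer after longer activity. Expect that response to be impaired in your present stock as well as the outcrossed line.

When the new line is ready, record all three strains in the same sessions. Report the proportion of quiescent frames per ten minutes, lethargus length, bout durations and transitions, and check locomotion outside lethargus. Expect the outcrossed animals to rest less, with shorter sleep bouts, longer motion bouts and unchanged lethargus length.

If time remains, add rescue or an independent allele. A statement about ALA itself requires something like targeted ablation, since ceh-17 is also expressed in SIA. In the thesis, call fln-2 a candidate suppressor unless you have restored ot611 alone and seen the masking return.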